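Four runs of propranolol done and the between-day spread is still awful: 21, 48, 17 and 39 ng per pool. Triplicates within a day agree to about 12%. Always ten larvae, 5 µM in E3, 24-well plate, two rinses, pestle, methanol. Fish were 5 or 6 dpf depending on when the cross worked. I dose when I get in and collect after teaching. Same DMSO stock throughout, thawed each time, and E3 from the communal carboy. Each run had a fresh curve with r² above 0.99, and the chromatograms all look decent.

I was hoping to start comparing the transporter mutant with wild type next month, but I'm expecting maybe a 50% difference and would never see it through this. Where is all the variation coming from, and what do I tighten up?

My best bet is exposure time, followed closely by the pH of your E3. Triplicates agreeing to 12% suggest the handling is fine and that something changes for the whole plate each day. Collecting after teaching gives a variable exposure, and propranolol can keep accumulating for hours. Fix both the start time and the duration.

Propranolol is a base with a pKa near 9.5 and enters mainly in its uncharged form, which roughly doubles with a rise of just 0.3 pH units. Communal E3 is barely buffered and can easily drift that far. Make your own with 10 mM HEPES at pH 7.2, check it on the day, and keep the well volume fixed and the plate at 28 °C.

Age comes next, because the gills, gut and liver are changing quickly between 5 and 6 dpf. Use timed crosses and 5 dpf only. Then there's calibration, since a curve can have an excellent r² and still be wrong by a constant factor. Add labelled propranolol with the methanol and run frozen aliquots of one pooled extract in every batch. The stock is the least likely culprit, but single-use aliquots are easy.

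If you have leftover extracts, first rerun all four days against one curve. If they converge, the problem is analytical. Otherwise, see whether the 48 and 39 were your longer exposures or older fish. Then use one clutch to compare 1, 2, 4 and 6 hours, plus pH 7.0 and 7.5 at a single time, saving bath samples to check the dose. Confirm your chosen conditions on three separate days.

You can probably still start next month. Run mutant and wild type, ideally siblings, on the same plate and compare them within each day, so shared variation largely cancels. Four pools per genotype on each of three or four days, analysed as log values with day as a block, should comfortably reveal a 50% difference.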